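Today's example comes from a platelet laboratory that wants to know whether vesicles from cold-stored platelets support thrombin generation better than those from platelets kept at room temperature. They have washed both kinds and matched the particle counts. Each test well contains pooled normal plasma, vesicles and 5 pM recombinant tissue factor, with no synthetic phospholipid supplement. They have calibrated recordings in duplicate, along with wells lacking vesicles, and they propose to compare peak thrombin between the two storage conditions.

A hasty verdict would wrongly send this laboratory back to repeat everything with antibodies against tissue factor pathway inhibitor, or TFPI, just because the wells contain washed vesicles and pooled plasma.

Recall when that treatment is needed. If vesicles must start coagulation unaided, the trigger can be so faint that TFPI holds it back for much of the run. Weak samples then give unfinished curves and poor duplicates, even without corn trypsin inhibitor or added phospholipid. In that setting we block TFPI, and we collect the plasma in low-contact-activation tubes to keep the blank flat.

Now look at what went into these wells. Every one received 5 pM tissue factor. That is a standard, substantial trigger, which starts thrombin generation within minutes when membrane is available. The vesicles are being tested for the surface they provide. The faint trigger that causes the trouble is absent, and blocking TFPI would remove normal regulation for no good reason.

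So we proceed in the ordinary way. First, confirm that all wells used the same untreated plasma pool and tissue factor lot, and that the calibrator wells used that pool too. Second, inspect the traces as you always would, checking that they return to baseline and that duplicates agree. Third, let the software apply its calibration and its alpha-2-macroglobulin correction, and average the duplicates for peak, lag time and endogenous thrombin potential.

Fourth, look at the wells without vesicles. They contain tissue factor and a little residual membrane, so some thrombin there is unsurprising. The vesicles should raise the peak clearly above it, and a short dilution series will tell you whether the response has saturated.

Finally, compare peaks across independent platelet preparations, pairing them if each donation was split between temperatures. Report the difference as the vesicles' ability to support thrombin generation triggered by tissue factor. The laboratory's proposal is sound.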